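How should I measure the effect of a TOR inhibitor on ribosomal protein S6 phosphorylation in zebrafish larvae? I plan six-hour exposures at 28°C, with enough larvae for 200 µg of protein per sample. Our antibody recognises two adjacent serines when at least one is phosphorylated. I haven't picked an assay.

Best answer: That antibody reports several states together, and a large change in one gets diluted, or even cancelled, by the rest. Genome analysts similarly miss DNA motifs important in one cell type when they pool regions from an entire tissue.

Here, singly phosphorylated S6 might build up as the double form declines, making responsive larvae look resistant. In fish that is only a suspicion, but a flat Western couldn't exclude it.

To settle it, digest with a protease that spares the epitope and keeps both serines together. Further serines nearby can bring this peptide to as many as five phosphates, so identify the forms present by MS/MS, give every digest equal amounts of a heavy standard for each, then pull down with your antibody. Quantify each form against its own standard by mass spectrometry, adjust for total S6, and report a treated/control ratio for every form.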